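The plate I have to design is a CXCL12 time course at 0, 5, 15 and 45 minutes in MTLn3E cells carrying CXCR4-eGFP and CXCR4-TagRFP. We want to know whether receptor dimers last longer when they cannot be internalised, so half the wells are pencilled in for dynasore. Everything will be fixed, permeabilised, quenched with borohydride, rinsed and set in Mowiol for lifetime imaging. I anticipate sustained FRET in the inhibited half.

Replace dynasore with dominant-negative dynamin: that is my first change. With exactly this processing, dynasore treatment puts diffuse light into the green and red channels and pulls the apparent donor lifetime to about a third of its usual value. The likeliest explanation is fluorescent drug left in the sample. I would see apparently huge, sustained FRET, burying a real ligand response that shortens the lifetime by about a tenth.

If we also want an acute chemical block, the candidate gets a preliminary plate. That means six conditions: no cells, untransfected cells and CXCR4-eGFP alone, each with compound or vehicle. All go through every processing step. I read lifetime and raw brightness in both channels twice, before fixative and after Mowiol. To pass, the compound must add no light and leave the donor lifetime unchanged.

I cannot wave through a slight haze. If 15% of the photons come from something with one third of the donor's lifetime, I get roughly 10% false FRET, as much as my whole expected signal. Nor can I count on dividing by treated donor-only values, because the haze weighs more heavily in dim cells. I would accept more rinses, different processing or a fitted background only after seeing the vehicle donor-only lifetime restored.

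On the main plate, I will verify that the block prevents receptor internalisation and put donor-only wells in each row. Those deal with drift, though not with drug fluorescence. At every time point, efficiency is E = 1 − τDA/τD, with the two-colour lifetime over that row's donor-only lifetime.

Our polarisation optics allow a cross-check. Exciting eGFP, I take parallel and perpendicular red intensities and compute r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp), where G balances detection. Genuine transfer lowers r along with lifetime. A shorter lifetime with higher r, as dynasore gives, is probably an artefact, and I would inspect the spaces between cells for glow. Other preparation faults can also split the readouts, and weak contamination can survive their agreement.

The inhibited half of the plate will get dominant-negative dynamin.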